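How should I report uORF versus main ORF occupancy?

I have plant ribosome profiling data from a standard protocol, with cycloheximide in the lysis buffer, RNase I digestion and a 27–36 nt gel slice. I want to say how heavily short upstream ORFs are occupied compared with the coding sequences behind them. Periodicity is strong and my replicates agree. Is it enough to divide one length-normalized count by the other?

You can divide them, but label the result as a ratio of 27–36 nt footprints, and add that true relative uORF occupancy is probably higher, if perhaps only a little.

Your slice left behind the 21–25 nt fragments attributed to ribosomes with empty A-sites. These survive cycloheximide treatment and are usually a minor class, although they can approach half of all footprints. They can be overrepresented near start codons and, on one lab's evidence alone, at stops and in 5′ leaders. A short uORF is made almost entirely of such places, so it probably loses proportionally more reads than a long ORF. Periodicity and replicate agreement only describe the reads you kept.

Results from other labs are mixed and the uORF effect has not been tested directly, so measure it yourself. Make libraries from about 20–38 nt, verify that the short reads are in frame, and calculate your ratio twice, once with long reads and once with both classes. The difference estimates your bias. Don't borrow someone else's multiplier, because no universal one is established.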